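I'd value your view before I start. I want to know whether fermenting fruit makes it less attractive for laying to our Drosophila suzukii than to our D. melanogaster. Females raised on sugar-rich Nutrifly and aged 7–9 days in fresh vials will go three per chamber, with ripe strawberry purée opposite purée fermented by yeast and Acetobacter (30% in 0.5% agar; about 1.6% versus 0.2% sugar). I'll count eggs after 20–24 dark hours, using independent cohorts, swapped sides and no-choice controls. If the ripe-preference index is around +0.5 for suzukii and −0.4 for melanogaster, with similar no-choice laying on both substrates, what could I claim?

Those indices mean that suzukii puts about 75% of its eggs on ripe purée, against 30% for melanogaster. I wondered about the eightfold sugar difference, but consuming sugar is part of fermentation, so it belongs in your treatment. It would only need separating from acids and ethanol if you wanted to name the cue. Both species share the diet and agar concentration, and similar no-choice laying shows that both substrates are acceptable.

Provided the difference holds across cohorts, with chambers as replicates, you could claim that fermentation makes strawberry purée relatively less attractive for laying to your suzukii than to your melanogaster. Given a choice, suzukii favours ripe and melanogaster favours fermented.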